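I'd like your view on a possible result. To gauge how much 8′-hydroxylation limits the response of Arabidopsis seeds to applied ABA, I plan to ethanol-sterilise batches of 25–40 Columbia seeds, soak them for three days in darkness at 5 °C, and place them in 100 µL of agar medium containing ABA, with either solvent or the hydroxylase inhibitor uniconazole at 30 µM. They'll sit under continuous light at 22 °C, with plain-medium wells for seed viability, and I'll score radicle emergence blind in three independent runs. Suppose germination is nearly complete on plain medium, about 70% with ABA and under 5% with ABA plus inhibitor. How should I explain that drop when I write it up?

The obvious reading is that uniconazole blocks 8′-hydroxylation, so the applied ABA persists and suppresses germination more strongly. For that to explain the drop, though, the inhibitor would have to leave germination largely intact by other routes.

Would it? Uniconazole is also a potent inhibitor of ent-kaurene oxidase, which seeds need to make gibberellin. Arabidopsis needs new gibberellin to germinate, and 30 µM is in the range expected to block germination by itself. Chilling and light work partly by promoting that same synthesis, so I wouldn't count on them to protect the seeds. You could well get under 5% with no added ABA, and your plain-medium wells wouldn't reveal that.

I'd add uniconazole alone, then repeat the ABA comparison with enough GA4 in all wells to restore germination in that control. Better still, compare ABA dose responses using cyp707a2 mutants or the more selective inhibitor abscinazole-E3M.

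As designed, the drop can't be attributed to reduced ABA breakdown, because gibberellin depletion could explain all of it.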